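A tool aimed at one process often disturbs a connected one, and the readout reports both. I've just read two examples. Capsaicin silences sensory nerves, but the peptide it releases also curbs nitric oxide production in the vessel lining. Both normally widen vessels, so the lost dilation overstates what the nerves do.

Streptomycin blocks repair of the photosynthetic machinery in leaves, but also delays removal of the protective pigment zeaxanthin, perhaps as an indirect response. Anyone treating it as a clean block of repair would misjudge how much pigment lingers.

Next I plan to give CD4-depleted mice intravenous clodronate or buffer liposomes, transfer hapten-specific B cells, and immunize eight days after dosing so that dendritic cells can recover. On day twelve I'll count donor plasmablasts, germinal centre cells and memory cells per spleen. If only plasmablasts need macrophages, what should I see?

Like vessel width, my count has two inputs that one treatment might reach: the responding fraction and the total B cell population. Clodronate can deplete that population badly, and waiting for dendritic cells doesn't fix it. So all three counts could drop, plasmablasts furthest, and I might wrongly declare macrophages necessary for every fate. Unlike capsaicin's side effect, this has no known mechanism, and it isn't consistent across labs.

I'll therefore measure total splenic B cells and present any deficit separately. If there is one, I'll normalize each donor subset to that spleen's B cells, after checking in unimmunized recipients that donors decline proportionally. On my hypothesis, only plasmablasts should remain reduced.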